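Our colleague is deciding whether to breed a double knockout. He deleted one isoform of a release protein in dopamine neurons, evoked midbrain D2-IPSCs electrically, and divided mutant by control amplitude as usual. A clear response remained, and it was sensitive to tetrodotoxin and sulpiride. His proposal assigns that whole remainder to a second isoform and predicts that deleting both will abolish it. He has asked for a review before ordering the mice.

The breeding decision rests on a remainder whose source has not been established. Electrical stimuli also drive norepinephrine axons, and the D2 current they produce passes both of his blocker tests. Easily overlooked in controls, it may be roughly half of what he assigns to the second isoform. It would survive the double deletion too, inviting a needless search for a third mechanism.

He should first repeat the measurement in his existing mutants and controls. Each cell needs three averaged peaks at baseline, three after about eight minutes of 1 µM UK14,304, and three after a similar period in 1 µM idazoxan. The first drug inhibits norepinephrine axons through α2 receptors, and reversal by the second separates that effect from rundown. Comparable absolute losses across genotypes would support a spared input.

The quantity to plan around is the mutant mean in UK14,304 divided by the control mean in UK14,304, with mice as replicates. If little survives, the cross has little to explain. A substantial remainder makes it more worthwhile, although leftover first-isoform protein or incomplete suppression could also account for it.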